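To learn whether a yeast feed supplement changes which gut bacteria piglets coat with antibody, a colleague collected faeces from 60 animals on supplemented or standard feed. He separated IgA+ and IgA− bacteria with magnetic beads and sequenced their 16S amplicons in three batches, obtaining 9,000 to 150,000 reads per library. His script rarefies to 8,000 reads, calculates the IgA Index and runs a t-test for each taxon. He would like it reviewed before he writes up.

The script discards something it needs, namely the original size of each piglet's two libraries. Their ratio can affect the index even once both are cut to 8,000 reads. If one diet tended to yield shallower IgA+ libraries, the t-tests could credit that to the feed. Evidence for this effect is limited, and its size and direction in piglets have to be checked directly.

The essential change is to save rel_depth = log2(IgA+ reads / IgA− reads) above the rarefaction line and display it by diet and batch. The diets need to share a reasonable range. Without that overlap, he should resequence to similar depths or describe the result as confounded.

He can then rarefy as before and score each taxon as −(log pos − log neg) / (log pos + log neg), using relative abundances with a pseudocount. Taxa undetected in 75% or more of any batch should go.

Next comes a PERMANOVA on Euclidean distances between the piglets' profiles, testing rel_depth and batch first and diet afterwards, with shuffling confined to batches. The t-tests should become index ~ diet + rel_depth + batch + age + sex, allowing for shared pens or litters and controlling the false discovery rate. Because the index is not normally distributed, each discovery needs bootstrap support, and its direction should agree between batches.

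He should then plot each discovery against rel_depth within diets and recalculate it as log2(pos/neg) with half a read as the pseudocount. An effect is doubtful if it fades after adjustment, in piglets matched for imbalance, or without the zeros. Environmental organisms that look uncoated and fluctuate by batch may be contaminants.

Finally, the supplement might really alter coating, and through it the bead yield and read depth. He should compare rel_depth with any cell counts and IgA+ percentages available, and show adjusted and unadjusted estimates side by side.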